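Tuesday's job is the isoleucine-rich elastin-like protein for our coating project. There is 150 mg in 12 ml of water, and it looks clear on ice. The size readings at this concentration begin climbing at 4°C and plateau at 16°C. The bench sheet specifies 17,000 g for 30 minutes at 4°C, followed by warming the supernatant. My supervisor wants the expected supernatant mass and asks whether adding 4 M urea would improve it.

I'll cut the spin to 2 minutes first. That much urea could lift the transition beyond practical warming. Aggregation has only begun at 4°C, so most protein is recoverable, but even clear liquid can hold aggregates that pellet increasingly with time. Using input × (1 − loss), I expect roughly 120 mg after a brief spin and 100 mg after 30 minutes. These are loose estimates for an untested construct. I'll quantify both fractions on a gel, adjusting for dilution and volume, and spin longer only if contaminants haven't cleared.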